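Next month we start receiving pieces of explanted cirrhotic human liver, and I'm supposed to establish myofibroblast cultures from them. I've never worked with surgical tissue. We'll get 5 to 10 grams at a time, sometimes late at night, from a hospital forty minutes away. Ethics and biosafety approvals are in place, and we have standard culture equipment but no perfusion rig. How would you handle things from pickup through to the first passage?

I'd mince and digest most of each piece and plate explants from the remainder as insurance. Neither needs perfusion. Leave sterile pots of cold University of Wisconsin solution or DMEM with antibiotics at the hospital, stress that the tissue must never touch formalin, and transport on wet ice. Late arrivals can wait submerged at 4°C until morning, ideally under 12 hours. Treat everything as potentially infectious, in a class II cabinet.

Rinse well in HBSS, trim off capsule and cauterized edges, and save pieces for histology and RNA. Mince to 1 to 2 mm with scissors. Digest in about 5 mL per gram of calcium-containing HBSS with 1 mg/mL collagenase and 0.1 mg/mL DNase I, shaking at 37°C for 45 to 60 minutes. Very scarred tissue may need a second round. Strain at 100 µm, spin at 50 g for 3 minutes to remove hepatocytes, then pellet the supernatant at 500 g for 8 minutes. Wash and plate in one or two T75 flasks in DMEM with 20% FBS and penicillin/streptomycin. A density gradient is only needed if you specifically want stellate cells.

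For explants, place fragments, including those left on the strainer, on scratched dishes with barely enough medium to wet them. Let them attach for two hours before gently topping up, because floating pieces won't grow out.

Change the digest cultures' medium the next day, then feed everything two or three times weekly, dropping to 10% serum once established. Expect digests to fill in one to three weeks and explants in three to five. Amphotericin B for the first week helps against fungi.

Passage with trypsin at 80% confluence, splitting 1:2 or 1:3. Test for mycoplasma, confirm alpha-SMA and PDGFR beta with little CK19, CD31 or CD68, and freeze vials early, as these cells senesce with passaging.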